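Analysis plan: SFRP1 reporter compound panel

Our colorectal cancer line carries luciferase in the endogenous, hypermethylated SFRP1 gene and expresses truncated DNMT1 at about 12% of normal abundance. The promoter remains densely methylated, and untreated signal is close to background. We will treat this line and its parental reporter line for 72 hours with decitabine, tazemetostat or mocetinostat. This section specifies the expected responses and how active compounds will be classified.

Expect tazemetostat and mocetinostat alone to induce the hypomorph's reporter roughly tenfold or more, with methylation unchanged. Decitabine should induce more strongly and demethylate. Dense methylation does not guarantee intact silencing, probably because scarce, truncated DNMT1 recruits histone-modifying repressors poorly. Parental responses should be much weaker.

We will divide treated signal by vehicle signal within each line and classify a compound as hypomethylating only if promoter bisulfite sequencing shows methylation loss. Because these expectations rest on one allele in one background, dose series in both lines will check them.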